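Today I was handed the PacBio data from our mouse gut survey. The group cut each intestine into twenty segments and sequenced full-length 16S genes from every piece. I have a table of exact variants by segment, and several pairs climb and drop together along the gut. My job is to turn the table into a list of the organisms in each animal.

The usual move is to collapse pairs with constant ratios and split those that drift between neighboring segments, but this can mislead me both ways. Separate species can share a niche, and shifting strain mixtures can move the ratio of true gene copies. I'll use covariation only to pick candidates, then classify both sequences and search whole genomes. Exact hits at separate loci in one genome justify merging a tightly tracking pair. Close hits to different taxa, with poor cross-matches, mean two organisms. Similar sequences never found together stay unresolved.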